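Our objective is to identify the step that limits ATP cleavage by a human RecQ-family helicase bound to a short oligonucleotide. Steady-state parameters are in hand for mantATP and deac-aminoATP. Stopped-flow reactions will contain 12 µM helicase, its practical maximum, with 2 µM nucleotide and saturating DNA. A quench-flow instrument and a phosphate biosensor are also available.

The primary analog will be fixed beforehand by diphosphate affinity, which steady-state parameters do not supply. Weak product binding causes a fluorescence drop that can cancel a rate-limiting conformational rise, since both share one observed rate.

1. Each diphosphate's Kd on helicase-DNA will be calculated as koff/kon from kobs = kon[diphosphate] + koff, with an unlabeled ADP chase validating koff.
2. The analog with the larger retained fraction, 12/(12 + Kd), will be used, ideally with Kd near 1 µM or lower. It must be hydrolyzed and bind several times faster than the ensuing step.
3. Reaction endpoints will be compared against direct diphosphate binding.
4. Coinciding fluorescence, cleavage and phosphate rates will leave the limiting step unassigned. Support for a pre-cleavage change will require the slow phase with same-label ATPγS under negligible hydrolysis, a rate plateau at high enzyme, and persistence with an isomerically pure label.

If neither product is well retained, the model will include release. A phase seen with only one label will not prove masking, because the fluorophores may report different motions. All rates will be treated as analog-specific.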